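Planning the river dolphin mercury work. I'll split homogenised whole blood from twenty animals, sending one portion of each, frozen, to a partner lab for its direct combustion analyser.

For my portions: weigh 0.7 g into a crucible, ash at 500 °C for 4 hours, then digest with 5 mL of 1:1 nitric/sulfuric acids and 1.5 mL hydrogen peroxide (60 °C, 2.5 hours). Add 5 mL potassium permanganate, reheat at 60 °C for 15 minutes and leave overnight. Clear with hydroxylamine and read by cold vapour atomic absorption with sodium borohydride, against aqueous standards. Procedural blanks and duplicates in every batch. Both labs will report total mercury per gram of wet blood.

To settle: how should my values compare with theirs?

My values will be far below theirs, probably at or near the blank, because ashing at 500 °C will drive off nearly all the mercury before digestion begins. That step has to go.

Most mercury in dolphin blood is methylmercury bound to protein thiols. As the organic matter burns, the mercury is released as vapour, and four hours in a crucible gives it ample time to escape. Even elemental mercury boils at about 357 °C. The partner lab also burns its samples, but its analyser carries the gases to a gold trap and measures the mercury collected. My furnace would send it out with the exhaust.

Could the later steps lose mercury too, or fail to release it? Losses at 60 °C and overnight should be small in covered vessels, since the acidic, oxidising mixture holds mercury as Hg(II). Acid digestion followed by excess permanganate is also a reasonable way to release it from blood. Neither concern approaches the furnace loss.

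The planned checks would not reveal the cause. Aqueous standards bypass the furnace and will calibrate normally, blanks test for contamination, and duplicates can agree after both have lost their mercury. Any residue would be too small and erratic to support a correction factor or even a ranking of the animals.

I will instead weigh wet blood directly into loosely capped digestion tubes and start with the acids. Leftover peroxide and the unashed organic matter will consume permanganate, so I will add enough for the purple colour to persist, then clear it just before reading. Before using the dolphin samples, I will run a certified blood reference material and methylmercury-spiked blood through the whole procedure, aiming for roughly 90 to 110% recovery. With that achieved, the two labs should agree within their combined analytical uncertainty.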